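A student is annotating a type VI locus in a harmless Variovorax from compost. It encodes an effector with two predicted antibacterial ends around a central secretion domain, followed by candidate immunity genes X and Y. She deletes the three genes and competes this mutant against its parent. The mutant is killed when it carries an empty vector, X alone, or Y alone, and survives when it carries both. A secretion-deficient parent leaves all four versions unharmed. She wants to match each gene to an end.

**Question 1. Is her own strain a suitable prey for this mapping?**

Yes. Kin are unsuitable when they resist a delivered, functional domain even after its immunity gene is removed. One gene then appears sufficient against the whole effector, and the other pair goes unseen. Finding it requires a susceptible second species and an attacker lacking its other antibacterial effectors. Here, neither X nor Y is sufficient, while together they protect. That is the pattern expected when kin are susceptible to both ends, so she can proceed with ordinary self-competition.

**Question 2. What should she do at the bench?**

First, she deletes the effector from the attacker, keeping its immunity and structural genes. Its other effectors can stay because the prey retains immunity to them.

Second, she gives this attacker an empty vector, the full effector, or a truncation carrying one end. Both truncations must retain the entire secretion domain. She also includes a secretion-deficient control.

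Third, she verifies that each protein is secreted and that the full effector restores killing.

Fourth, she competes every attacker against her four prey versions, starting at four attackers per prey cell for four hours on agar. She adjusts these conditions until the full effector clearly separates from the empty vector.

Finally, she plates selectively for surviving prey and compares log-transformed counts from independent replicates.

**Question 3. How should she turn the counts into assignments?**

She considers each truncation in turn. If X restores survival toward the level seen with the empty-vector attacker and Y does not, X is the immunity gene for that end. The other truncation should show the reverse pattern, and protection against the full construct should still require both genes. Those outcomes would account for both domains and both immunity proteins, completing the map within her own strain.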